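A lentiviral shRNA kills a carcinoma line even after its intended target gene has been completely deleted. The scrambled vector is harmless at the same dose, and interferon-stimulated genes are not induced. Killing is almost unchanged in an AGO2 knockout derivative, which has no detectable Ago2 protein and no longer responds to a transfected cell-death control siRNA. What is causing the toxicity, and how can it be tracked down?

The likeliest cause is miRNA-like repression of survival genes through the shRNA's seed. Other Argonautes can do this without Ago2, whereas the death control siRNA probably needs slicing. Even seed-acting siRNAs can fail without Ago2 while expressed shRNAs keep working. This may vary between lines, so check yours with two known seed-toxic shRNAs in the same vector. Next is hairpin overload of Exportin-5 or Argonautes, which a poorly processed scramble could miss.

To distinguish them, compare a seed mutant (guide positions 2 to 8) with a variant changed only at positions 9 to 11, preserving hairpin pairing. If killing follows the seed, run RNA-seq before cells die and use Sylamer to find seed matches in downregulated 3′ UTRs. Check both strands, and confirm by depleting Ago1 and Ago3 in the knockout, measuring Ago4 if killing persists.

If both variants kill, use small RNA-seq with spike-ins to look for miRNA loss or misprocessed guides. Change sequence for seed toxicity, or use single-copy miR-E for overload.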